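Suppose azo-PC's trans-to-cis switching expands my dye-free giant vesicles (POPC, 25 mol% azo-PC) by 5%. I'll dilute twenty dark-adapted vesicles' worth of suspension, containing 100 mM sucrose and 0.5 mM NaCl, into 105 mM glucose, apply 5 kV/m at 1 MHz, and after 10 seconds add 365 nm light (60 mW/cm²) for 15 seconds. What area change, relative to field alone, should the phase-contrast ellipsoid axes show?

I'll follow the area from photon to ellipse. Dark-adapted azo-PC starts in trans, and a dilute suspension barely attenuates the light. At 60 mW/cm², switching should take roughly a second or a few, so 15 seconds reaches the plateau, with negligible thermal reversal.

Could ultraviolet light add area by itself? Bilayers expand roughly 0.3 to 0.5% per degree, so rivalling 5% needs about ten degrees. Water and POPC hardly absorb at 365 nm, and I expect only a fraction of a degree. Oxidation should also be negligible with no dye, a monounsaturated lipid and such a short exposure.

Next, the new area could hide in fluctuations or buds. The slightly hypertonic glucose leaves some slack, which the initial ten seconds of field draws into the baseline. The saltier interior favours a prolate shape with its long axis in the image plane. The pull is weakening at 1 MHz, but should still elongate large, floppy vesicles, leaving only a modest share hidden. Volume stays essentially constant, so the two axes give the area. Vesicles that bud or tubulate would under-read and should be excluded.

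I expect an increase of about 5% over field alone, perhaps slightly less, appearing as further elongation within the first few seconds of illumination.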